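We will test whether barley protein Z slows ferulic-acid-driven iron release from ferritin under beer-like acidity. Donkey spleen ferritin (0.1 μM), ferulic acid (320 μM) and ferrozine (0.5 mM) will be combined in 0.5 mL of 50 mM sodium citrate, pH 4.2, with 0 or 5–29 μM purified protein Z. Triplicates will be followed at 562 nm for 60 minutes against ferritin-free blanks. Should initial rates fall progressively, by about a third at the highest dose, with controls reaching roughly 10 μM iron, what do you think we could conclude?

Let's start with what the instrument sees, which is ferrous iron bound to three ferrozines. At about 28,000 per molar per centimetre, 10 μM gives an absorbance near 0.28 over a 1 cm path. That uses only 30 μM of our 500 μM ferrozine, and the ferritin-free blanks account for reagent iron and background colour.

Now suppose protein Z did nothing to release. Could it hide a third of the iron? There is enough protein on paper, but it would have to hold ferrous iron against a large excess of a very strong chelator, or ferric iron against 50 mM citrate. Protein Z is a serpin, and its ordinary surface carboxylates are poor competitors at pH 4.2. Binding ferrozine is no better an explanation, since even one per protein removes only 6%. Citrate may slow colour development somewhat, but it is identical in every tube and cannot create a protein dose response. We would therefore expect overlapping curves if release were unaffected. A ferrous iron spike with and without the highest dose would confirm recovery cheaply.

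We should also ask what drives the release. Citrate can mobilise some ferritin iron, and light can reduce ferric citrate, neither of which appears in a ferritin-free blank. In subdued light, though, ferulic acid is the only substantial reductant we have added, so it should account for most of the colour. A tube without it would measure the remainder.

We could reasonably conclude that protein Z slows ferulic-acid-driven iron release in a dose-dependent way, by about a third at 29 μM in this buffer. We would not yet know how. Binding one ferulic acid per protein would remove at most 9%, so simple one-to-one sequestration falls short, while multiple binding sites or an interaction with ferritin remain possible. Whether the effect is specific to protein Z, or holds in beer, needs separate testing.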